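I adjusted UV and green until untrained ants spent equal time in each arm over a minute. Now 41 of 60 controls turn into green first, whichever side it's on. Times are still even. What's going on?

Most likely, balancing time created the initial bias towards green. Occupancy depends on both entering and staying. If UV holds ants longer, equalising time means dimming it until fewer enter it first, so the two biases cancel. That explanation is unproven in ants, so check it. Your 41 of 60 is 68% (two-sided p of about 0.006), and following the colour rules out a simple side bias.

I would work through it in this order:

1. Rescore your calibration videos for first turns, visit lengths and occupancy each second. An early green excess means the bias was always there. Longer UV visits, with UV overtaking later, point to cancelling biases.
2. If first turns were even then, check what changed. Measure both lamps at the junction, particularly the UV, and compare the controls' handling and light adaptation with those of the calibration ants. Any reward given under green could also shift their choices.
3. If you need neutral first turns, hold UV constant and test green at full, half and quarter intensity, interleaving about 30 fresh ants per level. Estimate the 50% point and confirm it with a new group. Time will then probably favour UV.

You may not find one setting that balances both measures, so calibrate on the one you will analyse. If that is time, keep trials at one minute, since shorter ones would probably favour green and longer ones UV. For a learning experiment, you can also keep the present lights, train equal groups to each colour, and compare each with the first turns and time course of controls given the same light exposure, instead of 50%.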